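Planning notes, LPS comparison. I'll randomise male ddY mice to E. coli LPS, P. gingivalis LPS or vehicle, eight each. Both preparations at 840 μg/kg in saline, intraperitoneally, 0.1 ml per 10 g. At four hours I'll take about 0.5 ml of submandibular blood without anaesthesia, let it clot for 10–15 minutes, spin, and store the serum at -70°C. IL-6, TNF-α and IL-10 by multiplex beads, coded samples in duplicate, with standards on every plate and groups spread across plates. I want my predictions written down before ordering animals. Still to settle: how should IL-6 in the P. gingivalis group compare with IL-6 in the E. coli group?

The obvious prediction is much less IL-6 with P. gingivalis LPS. Its lipid A is less acylated and less phosphorylated than the E. coli form, making it a far weaker agonist at mouse TLR4.

Could contaminating lipoprotein close the gap through TLR2? It could add some IL-6, but it is unlikely to match roughly 25 μg of E. coli LPS per mouse, which is a strong stimulus. Four hours is probably past the IL-6 peak, but at this dose the E. coli group should still be well above baseline.

The prediction stands: IL-6 will be markedly raised with E. coli LPS and much lower, possibly near vehicle, with P. gingivalis LPS.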